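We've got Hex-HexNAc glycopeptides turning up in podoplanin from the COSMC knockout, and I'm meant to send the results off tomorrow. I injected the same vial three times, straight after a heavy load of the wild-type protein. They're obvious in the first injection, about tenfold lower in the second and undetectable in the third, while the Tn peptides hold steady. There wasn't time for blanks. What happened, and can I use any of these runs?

This is almost certainly carryover from the wild-type load. Anything really in the vial would hold steady across injections, as your Tn peptides do, whereas material left in the injector or column washes out.

- Use the third injection as your result, provided its overall signal and chromatography are normal.
- Exclude the first two from glycoform identification and quantification. They can still show that the Tn signals were reproducible.
- Before sending, extract the strongest Hex-HexNAc precursors from run three at about 5 to 10 ppm and inspect their wild-type retention times, because a missing identification can hide a small peak. Turn off match between runs so that wild-type identifications aren't transferred.

If you can get instrument time, run a wash, a blank and a fresh knockout aliquot. A signal that returns after a clean blank would point to the sample itself. In future, run knockouts first.

Otherwise, send it tomorrow with this note: "Hex-HexNAc glycopeptides were not detected in the third of three consecutive injections. The first two were excluded because they showed declining signals consistent with carryover from the preceding wild-type sample, while Tn signals remained stable. No blanks were run, and results are based on one injection."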